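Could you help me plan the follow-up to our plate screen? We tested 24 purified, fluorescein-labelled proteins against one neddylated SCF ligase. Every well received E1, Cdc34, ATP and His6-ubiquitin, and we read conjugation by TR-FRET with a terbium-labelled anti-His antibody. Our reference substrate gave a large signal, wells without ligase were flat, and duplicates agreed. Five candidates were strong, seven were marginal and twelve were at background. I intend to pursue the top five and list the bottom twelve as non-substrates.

Keep all 24 until you have measured them with untagged ubiquitin. A His6 tag on ubiquitin can sharply reduce modification of one protein while another substrate of that ligase reacts normally. Any such bias arises in the reaction itself, so a plate reader inherits it, and your reference, blanks and duplicates would still look fine.

1. Change the readout. Your anti-His antibody cannot see untagged ubiquitin, so use gels and blot for each substrate.
2. Begin with the reference and several low scorers. Give each equal concentrations of untagged or His6-ubiquitin in parallel, changing nothing else. A Flag-ubiquitin arm helps separate a His6 effect from intolerance of tags generally.
3. Use 0.2 µM substrate, 75 µM ubiquitin, 170 nM E1, 0.25 µM E2, 50 nM neddylated ligase and 5 mM Mg-ATP at 30°C. Include ligase-free controls, and quench in SDS sample buffer at 0, 2, 5, 15, 45 and 90 minutes.
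4. Quantify the unsaturated, unmodified band, U. Conversion is 1 − U(t)/U(0).
5. Interpret the pairs. Selective recovery of a low scorer means the screen was biased. Similar gains for the reference suggest a general tag or stock problem. If nothing improves, investigate folding, ligase binding, priming modifications and the E2.
6. Try Cdc34 and UbcH5b separately, as speed and products can differ. A slow UbcH5b reaction may need 1 µM E2 and 150 nM ligase.
7. Rank the whole panel by initial ligase-dependent conversion rate with untagged ubiquitin under matched conditions. Keep the plate assay only for candidates whose tagged and untagged rates agree.

Your ligase-dependent hits remain positives, although their order may change. Evidence for this tag effect is narrow and qualitative, so I cannot predict whether any of your negatives will recover. Whichever proteins you pursue will also need testing in cells.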